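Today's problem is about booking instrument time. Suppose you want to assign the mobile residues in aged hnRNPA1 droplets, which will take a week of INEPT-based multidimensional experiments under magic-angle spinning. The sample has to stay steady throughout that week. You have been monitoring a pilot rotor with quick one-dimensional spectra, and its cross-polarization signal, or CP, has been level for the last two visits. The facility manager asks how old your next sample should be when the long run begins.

You cannot choose that date from CP alone. CP reports on rigid protein, and your long run detects mobile protein. In aging droplets, INEPT can go on growing and sharpening for weeks after CP settles, probably because the remaining liquid chains tumble faster. Start at the CP plateau, and your signal may drift between experiments that you meant to compare.

So build two timelines. Take both spectra as soon as a rotor is packed, and repeat them often over two days. Expect that some solid may already be there. Give each early slope its own fit, because the two need not balance. Protein moving at intermediate rates may feed the solid while showing up in neither spectrum.

Now comes the part that sets your booking. Carry on past the CP plateau, with an INEPT curve that is free to dip and then climb. Plot linewidths beside integrals, and watch for J multiplets emerging. Sessions differ by roughly a tenth in intensity, so judge the trend across several visits. Book when the expected weekly drift is tolerable, and interleave quick spectra during the run.

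If the signal climbs, has the solid melted? That does not follow. Area goes roughly as the mobile population times exp(−tH/T2H − tC/T2C), with the total proton and carbon transfer delays on top and their transverse relaxation times underneath. Measure both relaxation times at each age and divide that factor out. Also make sure you will be assigning intact droplet protein. Age some samples alongside, look for surviving droplets, and check supernatant gels for fragments or an intensifying full-length band.

Keep the pilot's geometry, too, because a bulk phase may build solid more slowly and gain less INEPT. Droplets that harden throughout, or are protected by RNA, may gain none. Experience across laboratories is mixed, so verify the pattern in your pilot before you answer the manager.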